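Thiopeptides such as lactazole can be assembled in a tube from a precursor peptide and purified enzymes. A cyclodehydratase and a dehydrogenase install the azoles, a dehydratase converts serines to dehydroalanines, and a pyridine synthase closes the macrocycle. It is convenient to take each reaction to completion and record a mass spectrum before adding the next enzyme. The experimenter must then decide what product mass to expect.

Ask whether the macrocyclase is present during dehydration, because native azoles do not guarantee a native product. If it is absent, count every free serine and subtract 18.011 Da for each. In lactazole all five react, one more than normal, giving mainly Dha4-lactazole (−18 Da, m/z 692.20 at 2+). Supplying dehydratase and macrocyclase together after the azoles instead gives mainly +18 Da, while combining everything initially gives the native compound. Ring closure probably cuts slow dehydrations short. Other pathways can differ, so compare the three schedules and search for all three masses.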